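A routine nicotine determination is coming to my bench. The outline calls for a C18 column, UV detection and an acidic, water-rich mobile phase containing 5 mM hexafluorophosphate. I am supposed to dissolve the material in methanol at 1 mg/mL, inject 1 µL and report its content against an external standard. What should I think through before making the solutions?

The diluent needs changing. One microliter sounds harmless, but with so little hexafluorophosphate, that methanolic solution gives misshapen nicotine peaks that differ on reinjection.

I could raise the salt to 20 mM and accept longer retention, or inject 0.5 µL and accept half the load. Either works, as does dissolving everything in mobile phase, and nothing ties me to methanol.

I will make both samples and standards in mobile phase, then superimpose replicate runs of the strongest standard at my working volume. Once shapes and areas agree, I will start the determination.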